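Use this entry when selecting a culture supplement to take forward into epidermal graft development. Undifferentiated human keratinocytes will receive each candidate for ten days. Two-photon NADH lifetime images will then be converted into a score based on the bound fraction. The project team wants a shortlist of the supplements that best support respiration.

Shortlist a supplement only after checking how its score depends on excitation wavelength and confirming its effect with a separate metabolic assay. Neonatal keratinocyte monolayers gain about half a nanosecond on a mean lifetime of about 1 ns when excitation shifts from 725 to 810 nm. The favored, though unconfirmed, explanation is that the fit counts keratin as bound NADH. An unchecked ranking could therefore reward something other than respiration.

1. **Prepare each condition, untreated cells and dermal fibroblasts in one imaging buffer.** Fibroblasts show no comparable clear gain and serve as the reference.

2. **Acquire the same fields at 725, 750, 780 and 810 nm.** Hold power and pulse width equal and collect similar counts, so that wavelength is the only setting that varies. Close with another 725 nm image to expose light damage.

3. **Plot amplitude-weighted mean lifetime against wavelength.** Fit quality cannot replace this plot, because affected decays can fit two exponentials well.

4. **Classify the curves.** An upward trend in keratinocytes alone signals interference of unspecified origin. Trends in both cell types, or a plateau around 1.5 ns, settle nothing, so handle those cultures as affected. A low, level curve permits standard analysis at 725–750 nm, though it cannot exclude a fixed contribution.

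5. **Try scoring all candidates at one wavelength within 720–750 nm, collecting near 470 nm.** Stay below the earliest upturn. The benefit for metabolic estimates in cells has yet to be validated, so head the column "apparent bound fraction."

6. **Do not correct scores using keratin silencing.** Loss of keratin 5 or 14 reduces lifetime even at 725–750 nm, but the reduction could be optical or metabolic and gives you no number to subtract.

7. **Measure oxygen consumption in parallel cultures.** This step matters most for the decision, because ten days is long enough for supplements to alter keratin content. Advance the candidates whose advantage holds in this assay.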